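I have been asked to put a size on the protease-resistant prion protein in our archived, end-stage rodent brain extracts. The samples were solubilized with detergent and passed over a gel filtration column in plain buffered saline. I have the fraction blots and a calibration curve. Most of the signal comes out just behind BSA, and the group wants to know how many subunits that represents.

The curve could badly understate this. Prions apparently cling to the matrix until the sample's micelles release them, and those micelles can dominate light scattering too. I'll sediment the load and peak through velocity gradients beside monomer and size standards, including a gradient with detergent. Small oligomers stay high. If the methods disagree, I'll report the sedimentation bound.

End-stage resistant particles are mostly hundreds of kilodaltons to megadaltons, although small oligomers can predominate early in infection or after in vitro amplification. Results vary between labs, so I must measure ours.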